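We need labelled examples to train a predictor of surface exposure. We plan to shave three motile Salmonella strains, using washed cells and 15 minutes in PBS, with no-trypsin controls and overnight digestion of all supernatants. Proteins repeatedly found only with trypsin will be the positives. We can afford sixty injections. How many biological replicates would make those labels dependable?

Before counting replicates, look at what the labelling rule assumes: that treating live cells leaves everything except your intended signal unchanged. If treatment also affects how background material is released or recovered, the error recurs in each replicate. Repetition then makes a wrong label more convincing.

Your background is secreted protein. Washed cells held briefly in buffer may yield almost none that you can detect, whereas shaved cells can yield soluble exported proteins such as FlgM. The evidence is limited and the cause unknown, but your rule would admit these as positives, and the predictor could learn to recognise secretion.

No number of replicates turns trypsin-only detection into proof of surface location, and digesting the controls overnight doesn't do so either. Change the labels first. Classify hits as surface-anchored, secreted or cytoplasmic, and take positives only from the anchored group. Tag trypsin-only secreted proteins as showing protease-dependent recovery and withhold them from training. Check lysis for every strain and treatment with ribosomal proteins and elongation factor Tu.

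Three independent cultures per strain is then a reasonable start. With two arms and three injections each, that uses 54 runs. Apply your reproducibility threshold across cultures, after the secreted proteins have been set aside.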